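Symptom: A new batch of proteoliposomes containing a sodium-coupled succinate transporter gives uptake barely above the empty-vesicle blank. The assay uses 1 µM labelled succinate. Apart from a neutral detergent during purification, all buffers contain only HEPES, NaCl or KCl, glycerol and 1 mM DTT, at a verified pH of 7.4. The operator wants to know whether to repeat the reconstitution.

Action: Troubleshoot the preparation as usual. Active transporter can look dead when a millimolar additive carries several carboxylates, as TCEP does, because even a bulky molecule may occupy the succinate site. The reductant here is DTT, which has no carboxylates, and the other ingredients have none either, so that explanation does not apply. Confirm the inward sodium gradient, run washed vesicles on a gel to check incorporation, and test for leaks caused by residual detergent. If incorporation is poor or the vesicles leak, reconstitute again with fresh protein and thorough detergent removal.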